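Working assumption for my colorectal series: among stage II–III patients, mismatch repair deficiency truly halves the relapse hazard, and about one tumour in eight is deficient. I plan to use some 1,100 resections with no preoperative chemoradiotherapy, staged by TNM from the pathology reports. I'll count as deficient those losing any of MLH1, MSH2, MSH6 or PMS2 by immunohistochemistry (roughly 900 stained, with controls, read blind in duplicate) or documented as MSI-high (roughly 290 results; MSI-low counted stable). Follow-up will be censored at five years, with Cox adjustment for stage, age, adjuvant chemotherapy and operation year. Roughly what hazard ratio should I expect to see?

The first thing I would weigh is whether pooling immunohistochemistry with MSI testing blurs your groups. They can disagree: some MSH6-deficient tumours are not MSI-high, and some missense variants leave a stainable but inactive protein. However, they measure the same defect and typically agree in roughly 95% of tumours or more. Your four-antibody panel, controls and duplicate reading help, and counting MSI-low as stable is standard.

To size this up, suppose 1% of proficient tumours were wrongly called deficient. That would put about ten into a deficient group of around 140, moving a true hazard ratio of 0.50 to roughly 0.54. Missing a tenth of the deficient tumours would matter even less, because they would be diluted among some 960 proficient ones. To reach 0.7, about 40% of your deficient group would have to be misclassified, which is implausible with these assays. The roughly 90 patients who apparently have both results will give you a check on agreement.

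The other consideration is that deficient tumours are more often stage II, and so receive chemotherapy less often. That can make the crude ratio look somewhat more protective than the true effect, but your model adjusts for both stage and treatment. Excluding preoperative chemoradiotherapy also avoids downstaging and treatment-related loss of MSH6 staining.

You should expect an adjusted hazard ratio of about 0.5, perhaps a shade closer to 1 from misclassification. If roughly a quarter of proficient patients relapse within five years, you will have about 240 relapses in that group and 18 in the deficient group. That gives a rough 95% confidence interval of 0.3 to 0.8 and around 80% power, somewhat less with incomplete follow-up. An observed value of 0.4 or 0.65 would be entirely compatible with your assumption.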